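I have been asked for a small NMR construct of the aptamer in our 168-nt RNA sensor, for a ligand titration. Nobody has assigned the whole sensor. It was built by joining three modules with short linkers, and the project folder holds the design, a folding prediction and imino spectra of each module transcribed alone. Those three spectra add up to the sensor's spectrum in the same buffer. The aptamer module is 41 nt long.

My first thought is to cut at the module boundaries. Is there any reason to distrust them?

Boundaries are risky when they are inferred from prediction or probing. A cut may then sever a real helix and leave a strand free to mispair, or remove a terminal nucleotide that supports a distant part of the fold. In that case I would screen fragments in 10-nt steps, carry on below any failures and settle the ends nucleotide by nucleotide.

Here, though, the module has already been made alone, and the separate spectra sum to that of the sensor. Separation neither adds peaks nor removes them, which is the very evidence a screen would seek. At 41 nt it is also small enough for the job. I will use the designed boundaries.

1. I will retrieve the template for the isolated aptamer and keep its exact ends, including any nucleotides added for transcription, since that is the molecule on record.

2. I will transcribe it, purify the correct-length product and anneal it by the recorded procedure.

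3. I will exchange it into the same buffer and collect a 1D imino spectrum at the same temperature. Comparing this with the archived spectrum is the ordinary check on a new batch.

4. I will record an imino NOESY and walk through the stems to assign them, making a nitrogen-15-labelled sample if overlap requires it.

5. I will add ligand in increments from a stock in matched buffer, follow the peaks until they stop changing, and map the changes onto the assignments.

My report will describe binding to the isolated aptamer, since imino agreement does not establish every tertiary detail of the complete sensor. One construct is enough, and I can set up the transcription today.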